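Three to five days after gene delivery, Nicotiana leaves glow with fluorescent reporter, yet leaves given a cytosolic pathway for the bioplastic PHB contain no detectable polymer. Slow accumulation is the probable reason. A second delivery and a day 13 harvest yield measurable product.

I also read about Toxoplasma mutants that survive atovaquone but grow so slowly in it that they clear no patches of host cells within the usual week. By about day 12, they do. Both times, a convention set by something faster turns "not yet" into "never".

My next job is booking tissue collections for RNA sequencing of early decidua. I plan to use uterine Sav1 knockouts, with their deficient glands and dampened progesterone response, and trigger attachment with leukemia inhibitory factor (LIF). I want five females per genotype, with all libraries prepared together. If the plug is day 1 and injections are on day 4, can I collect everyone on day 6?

That calendar belongs to wild-type mice, and my mutants are the slow leaves or parasites. I would probably sequence unimplanted uterus and call it an inability to decidualize. Merely harvesting later won't solve this, because LIF has to arrive after priming.

This line turns receptive a day late, so I'll give 50 µg on day 5 and confirm attachment on day 6 in spare animals. Then I'll pair day 7 mutants with day 6 controls. Bmp2 and Wnt4 may still be low. To see whether longer priming corrects them, I'll book a diapause cohort of both genotypes: ovariectomy on the morning of day 4, 2 mg progesterone daily from day 5, 25 ng estradiol plus LIF on day 9, and collections on days 11 and 13.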